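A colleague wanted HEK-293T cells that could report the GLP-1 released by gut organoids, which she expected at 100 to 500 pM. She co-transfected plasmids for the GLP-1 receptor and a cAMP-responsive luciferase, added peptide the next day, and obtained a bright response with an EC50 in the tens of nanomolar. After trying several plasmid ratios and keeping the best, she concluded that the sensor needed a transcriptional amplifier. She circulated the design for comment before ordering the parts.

The amplifier should wait until she has measured EC50 with the receptor stably integrated. Transient co-transfection can make a sensor look over a hundredfold less sensitive, enough to cover her gap. The likely reason is that cells take up very unequal numbers of plasmids. Her ratio tests moved the averages without removing that spread, and brightness at saturation says little about sensitivity.

She should put the receptor in a selectable Sleeping Beauty transposon, deliver it with transposase, and select for about ten days, confirming that untransfected cells die. Cloning is unnecessary at this stage. She can transfect the reporter into the pool and apply vehicle and 1 pM to 10 µM GLP-1 in triplicate for about 24 hours, alongside co-transfected and receptor-free cells. She should then compare log EC50 across independent runs and check that 100 to 500 pM gives graded signals above the vehicle mean plus three standard deviations.

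Evidence for so large a shift is narrow, so her receptor may gain less. Amplification is justified only if stable cells, including screened clones, still fall short.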